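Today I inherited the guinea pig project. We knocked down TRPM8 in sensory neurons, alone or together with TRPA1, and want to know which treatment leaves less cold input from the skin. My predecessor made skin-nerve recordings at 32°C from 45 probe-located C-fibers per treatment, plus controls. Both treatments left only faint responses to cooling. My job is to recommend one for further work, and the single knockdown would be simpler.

First I will add a search with ice, held just off the corium, from a 33–35°C bath in every group. Forty-five units can miss a class as common as 3/45, about 7%, even one that responds to probing. Rare, powerful responders could survive one treatment only, and 32°C might obscure them.

With flow increased, I will prepare filaments showing C-fiber activity and one to five mechanical fields, set the gain for small spikes, and slowly pass a 1 cm³ cube overhead. Prompt firing that ceases on withdrawal earns a ring, a single-unit check, rewarming, a 60-second ramp to about 7°C and a mechanical test. I will tally positives against all filaments, at least 100 per treatment.

Percent responders will still come from probe-found units, recorded at that same baseline. Since ice selects strong units, spike count, peak rate, threshold and adaptation get plotted by search.

I do not know the yield in guinea pigs, so controls come first. Any apparent loss needs equal searching and an antagonist test before I recommend anything.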